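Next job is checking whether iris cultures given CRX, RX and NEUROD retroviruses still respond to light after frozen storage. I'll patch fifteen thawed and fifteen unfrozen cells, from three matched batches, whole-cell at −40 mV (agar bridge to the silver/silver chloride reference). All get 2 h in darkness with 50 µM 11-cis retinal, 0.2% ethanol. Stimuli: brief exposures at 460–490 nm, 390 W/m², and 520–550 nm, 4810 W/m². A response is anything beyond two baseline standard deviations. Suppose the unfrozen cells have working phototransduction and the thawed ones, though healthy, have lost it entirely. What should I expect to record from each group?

The light is very bright, roughly 0.4 mW/mm² in the blue and 5 mW/mm² in the green, and illuminated silver/silver chloride can generate a current with no biology involved. Could that make the thawed cells look responsive? The beam would have to reach one of the electrodes. The agar bridge keeps the reference away from the illuminated field, and the pipette wire sits well up the shaft, outside a spot focused on the cell. Even a 0.1 mV shift from stray light would drive only about 0.1 pA through a 1 GΩ cell, which is below ordinary whole-cell noise. Water and nearly transparent cells absorb little at these wavelengths, so brief exposures should cause negligible heating too. Both groups get the same retinal and ethanol, and retinal cannot replace a missing transduction cascade.

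I therefore expect the groups to separate. Unfrozen cells should show a reproducibly timed change in holding current after light onset, probably of a few to tens of picoamps as a rough guess. A rod- or cone-like cascade would close cyclic nucleotide-gated channels and give an outward shift at −40 mV, whereas a melanopsin-like cascade would give a slower inward current. The relative size of the blue and green responses will depend on the opsins expressed. The first exposure may give the largest response, since these intensities bleach pigment quickly.

Thawed cells should seal and hold normally, but their current should stay at baseline through both colours. Noise will sometimes cross two standard deviations, about one time in twenty for a single measurement and more often if I pick peaks from a trace. Those crossings will have no consistent timing or sign and will average away.

Across all three batches, the averaged traces should show a light-locked current in the unfrozen cells and a flat line in the thawed ones.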